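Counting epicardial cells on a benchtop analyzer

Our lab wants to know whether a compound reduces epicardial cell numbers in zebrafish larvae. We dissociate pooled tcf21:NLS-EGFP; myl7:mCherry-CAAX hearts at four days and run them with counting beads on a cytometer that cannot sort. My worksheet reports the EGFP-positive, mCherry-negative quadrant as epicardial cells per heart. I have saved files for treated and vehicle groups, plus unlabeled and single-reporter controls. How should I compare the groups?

Part of the ventricular epicardium gives a low mCherry signal in this line at four days, so it can land outside your quadrant. What you count is probably weighted toward the outflow tract, and a compound that thins the ventricular covering could look milder than it is.

Fortunately, your files can be reanalyzed.

1. Place thresholds using your controls, then plot red intensity for every live, green singlet.
2. Repeat both treatments and take sensitive confocal stacks of whole hearts at the same age. Score cells with and without red on the ventricle and outflow tract, slice by slice, since projections merge epicardium with myocardium.
3. If the dim red cells belong to the epicardium, add them to your count before normalizing to beads and heart number.
4. Report the total and the double-positive fraction for each pool. A fraction well above the microscope's should make you suspect doublets.

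The corrected total still combines both regions, so use the images to localize any loss. Support for this pattern is limited and its cause is unknown, which makes checking both groups worthwhile.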